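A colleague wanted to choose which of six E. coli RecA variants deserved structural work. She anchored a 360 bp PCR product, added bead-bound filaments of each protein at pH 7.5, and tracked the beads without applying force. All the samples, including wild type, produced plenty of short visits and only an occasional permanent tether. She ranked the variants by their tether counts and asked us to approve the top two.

A shortlist drawn from these counts would probably reward chance sticking and could discard the most active variants. Even wild-type RecA scarcely exchanges a short, fully duplex target in this format at pH 7.5, so the assay had little room to reveal differences.

She should repeat the measurement on a target with two single-stranded tails. Annealing a 282-nucleotide strand to the middle of the 360-nucleotide anchored strand leaves 39 bases free at each end to pair with the invader. The hybrid needs gel purification to remove unpaired anchors.

Because the expected yields are not broadly established, she should test wild type first. Something like 10–20% of encounters should survive a wash, while ADP and no-protein samples should remain in the low single digits. Once that gap is clear, she can rank the variants by stable tethers per encounter, since raw counts also depend on how many beads arrive. She should check the products against the motion of a full-duplex standard.

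The new ranking may partly reflect RecA-assisted annealing at the tails, and it should not be assumed to hold for long or supercoiled DNA.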